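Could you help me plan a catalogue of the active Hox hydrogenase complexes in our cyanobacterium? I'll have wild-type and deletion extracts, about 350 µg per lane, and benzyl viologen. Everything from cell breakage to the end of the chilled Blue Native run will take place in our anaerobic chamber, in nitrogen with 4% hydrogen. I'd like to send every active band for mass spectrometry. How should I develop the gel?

Most people would worry first about oxygen damage, but your extracts will never meet air. I'd think instead about letting a convenient background supply set the strength of a test meant to find everything. Responders differ in what they need, and those whose needs aren't met look just like those that aren't there. A weakened bacterial CRISPR defence, for instance, can seem dead against phage yet still reject plasmids, probably because repeated infection is too severe a test.

Your demanding condition would be scarce substrate. Developing the gel in an open tray gives it only about 30 µM dissolved hydrogen, against 800 µM under the pure gas. Some active forms would probably stay colourless, and you'd never cut them out.

The evidence is qualitative, but for Hox the hydrogen pressure can decide whether even a major complex shows. While still in the chamber, put the gel in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen. Flush with 100% hydrogen at a safely vented station and hold it under that gas. Photograph without opening until nothing new emerges. A matched duplicate in chamber gas will identify forms that need high hydrogen, but take your catalogue from the sealed gel, excising every band that the deletion lacks.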